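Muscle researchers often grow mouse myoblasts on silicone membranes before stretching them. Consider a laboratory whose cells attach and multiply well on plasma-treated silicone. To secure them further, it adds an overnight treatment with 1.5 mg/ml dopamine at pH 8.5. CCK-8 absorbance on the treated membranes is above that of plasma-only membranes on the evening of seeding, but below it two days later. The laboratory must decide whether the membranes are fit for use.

Such a reversal suggests delayed toxicity, but a lower signal cannot establish that. On a surface that already supports cells, a substantial layer of polydopamine alone can improve attachment and slow proliferation. The attachment benefit dominates for about 12 hours. Over 24–72 hours the control overtakes it, although both populations keep growing. The effect depends on contact, so free polydopamine may appear entirely harmless.

To interpret the reversal, sample sparse cultures within 12 hours and at 24, 48 and 72 hours. Estimate cell number from DNA, and divide blank-corrected absorbance by that number. Rising counts, similar activity per cell and reduced EdU incorporation together indicate slower division. Cell-free membranes incubated with the reagent and its colored product will reveal assay interference.

If this pattern holds, the membranes may still be suitable, provided the schedule allows for slower growth. On untreated silicone, where cells barely attach, the same coating could give a net gain. Published findings are mixed, so each laboratory should verify the pattern with its own cells.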